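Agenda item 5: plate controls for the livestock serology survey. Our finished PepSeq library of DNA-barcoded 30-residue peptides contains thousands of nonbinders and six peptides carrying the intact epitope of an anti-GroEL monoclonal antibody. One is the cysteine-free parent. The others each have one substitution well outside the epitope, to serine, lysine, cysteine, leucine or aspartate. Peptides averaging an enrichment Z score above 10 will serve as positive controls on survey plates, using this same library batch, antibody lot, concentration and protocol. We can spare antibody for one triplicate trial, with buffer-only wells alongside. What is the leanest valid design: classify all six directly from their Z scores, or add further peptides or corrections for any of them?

Start with what a Z score records. It tells us how strongly a peptide's barcode is enriched after antibody capture, relative to peptides of similar starting abundance. That reflects binding, but also how well the peptide was made, displayed and recovered. We would have to separate those contributions to compare affinities. Here we only need to know which peptides give a dependable large signal in this assay.

Now consider the substitutions. Cysteine deserves the most thought because it can form disulfides, which might link molecules together or change how the epitope is presented. Lysine and aspartate change charge, and leucine can add stickiness, while serine is usually mild. Any of them might shift a score even with the epitope intact. However, the survey uses the same library batch, antibody lot, concentration and protocol, so those effects should carry over to its plates. A peptide that scores well partly because of its chemistry is still a useful control, and correcting its score would make it a worse prediction of what we will see.

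Next, ask whether a peptide could score highly without the antibody, perhaps by sticking to the beads. The buffer-only wells already show this and provide the baseline for enrichment. Could the six binders distort their own background? Among thousands of nonbinders, they are too few to matter much. Chance is also an unlikely explanation for an average above 10, and the triplicates let you see how consistent each value is. Extra peptides would help explain differences between variants, but would mean rebuilding a finished library for a question we are not asking.

Run the single triplicate trial with its buffer-only wells, and classify all six directly, keeping those with a mean Z score above 10. No added peptides or corrections are needed, including for the cysteine variant. I am confident this is sufficient for choosing plate controls.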